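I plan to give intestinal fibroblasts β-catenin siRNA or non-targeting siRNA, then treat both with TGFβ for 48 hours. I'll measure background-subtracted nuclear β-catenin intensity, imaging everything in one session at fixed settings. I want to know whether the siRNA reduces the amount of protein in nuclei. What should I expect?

Drifting exposure is the usual worry, but your fixed settings and single session cover that.

Your score does respond to both abundance and localisation, which misleads when only one is being claimed. Memory tests suffer similarly when rejecting a lookalike picture counts as discrimination, although forgetting yields the same answer. TGFβ can raise β-catenin throughout fibroblasts without activating Wnt transcription, so activation claims need a nuclear:cytoplasmic ratio and, since laboratories differ, a local check.

You, however, are asking how much protein the nuclei contain. Any general accumulation is part of what you want to deplete, and both arms receive TGFβ. Expect dimmer nuclei if the siRNA works. Compare nuclear intensities as planned, paired by experiment, and report the reduction as depletion of nuclear β-catenin.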